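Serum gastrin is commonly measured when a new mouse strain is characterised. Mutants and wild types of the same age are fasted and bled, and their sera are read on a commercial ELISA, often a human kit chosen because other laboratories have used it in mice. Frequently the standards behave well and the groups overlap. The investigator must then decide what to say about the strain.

Overlap is meaningful only if the kit detects raised mouse gastrin, and a published human ELISA can miss even established elevations. Spike and dilution checks are useful but cannot prove that the mouse hormone is being measured. Alongside them, assay sera from several known hypergastrinaemic mice, such as mutants lacking acid secretion, and matched normal animals. Require a clear difference of about the expected size. Failing that, draw no conclusion about the strain and change to a mouse-validated radioimmunoassay. The warning rests on one kit, so judge each product by these controls.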